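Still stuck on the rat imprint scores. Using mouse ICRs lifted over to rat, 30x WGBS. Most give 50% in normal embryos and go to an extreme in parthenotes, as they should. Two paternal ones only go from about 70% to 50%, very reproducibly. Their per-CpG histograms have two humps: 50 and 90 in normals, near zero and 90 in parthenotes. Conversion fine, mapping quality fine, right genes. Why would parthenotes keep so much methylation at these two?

Your two lifted intervals probably include flanking DNA that is methylated on both alleles. The CpGs that go from 50% to near zero are the real ICR, behaving correctly, while those at 90% never change. An even mix would average 70% in normals and about 45% in parthenotes, close to what you see.

Plot methylation per CpG by position for both groups, extending about 5 kb beyond each interval, since the rat DMR may be shifted as well as narrower. You should see a block that drops to zero in parthenotes. Within it, individual reads from normal embryos should be mostly fully methylated or fully unmethylated, in similar numbers.

Redraw the boundaries around that block, by eye or with a DMR caller such as DSS. Define them on some embryos and test on the rest to avoid circularity, then apply the same rule to all your ICRs and fix the coordinates before scoring experimental samples.

If the 90% sites are interspersed instead, check for rat-specific repeats or unusually high depth suggesting a collapsed duplication, and mask those positions. If the boundaries remain unclear, reciprocal strain crosses will let you map paternal methylation directly using SNPs.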